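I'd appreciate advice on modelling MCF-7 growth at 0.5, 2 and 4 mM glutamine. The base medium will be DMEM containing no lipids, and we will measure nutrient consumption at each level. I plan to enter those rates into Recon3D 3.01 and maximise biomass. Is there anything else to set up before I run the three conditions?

Yes. Left at its defaults, that release feeds itself triglyceride through a sink. Once sinks and demands are closed, it won't grow at any glutamine level, because it cannot synthesise the generic acyl groups that biomass requires.

Keep them closed, with uptake confined to your medium and oxygen, and supply the missing connection: 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Also let Rtotal, Rtotal2 and Rtotal3 convert freely into one another. Growth then needs no outside lipid. Use that model for all three conditions.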